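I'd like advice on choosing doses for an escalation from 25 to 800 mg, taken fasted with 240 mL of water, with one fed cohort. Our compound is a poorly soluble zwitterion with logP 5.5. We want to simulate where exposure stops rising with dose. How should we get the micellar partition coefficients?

You'll be predicting a ceiling in the body from the capacity of a laboratory mixture. Capacity depends on ingredients, and a model with no term for them silently assumes that the body follows your recipe.

Standard FaSSIF and FeSSIF would have it assume a gut without fatty acids. On thin evidence, oleic acid can halve a lipophilic zwitterion's fasted solubility and push fed solubility up or down depending on pH. You might place the fasted plateau too high, waste cohorts above the real one, and underestimate the jump with food.

Measure both standard media alongside copies containing oleic acid (0.53 mg/mL fasted, 6.5 fed) and cholesterol (0.027 and 0.72). Use pH 6.5 for fasted and pH 5, 6.5 and 7 for fed. Give each fasted–fed pair its own fit and simulate the dose range twice. Report both plateaus, planning around the supplemented one until fasted clinical exposures can test it.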